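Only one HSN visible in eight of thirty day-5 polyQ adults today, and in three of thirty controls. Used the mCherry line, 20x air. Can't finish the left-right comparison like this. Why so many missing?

Most likely you are losing sight of the far HSN. Worms usually lie on their sides, so one cell sits beneath the eggs and gut, which scatter its light by day 5. Your three controls suggest some of this is optical, and polyQ animals may retain more eggs. Dimmer mCherry or real cell loss could contribute, but eight versus three out of thirty is not a convincing difference (Fisher's exact p is about 0.2).

Check first which side is missing. If it is nearly always the one farther from the coverslip, depth is the problem. Next time, use a 40x or 60x immersion objective and take stacks through the whole worm at about 1 µm steps. When a cell is missing, increase the exposure, then gently slide the coverslip to roll the animal. Look toward the tail too, since HSNs sometimes stop short during migration.

A cell that stays missing when its side faces the objective may really be lost, especially if you see process fragments. Confirm with a second marker, and check day-1 adults to see whether both cells were there initially.

For the left-right comparison, roll worms ventral side toward the coverslip so both cells lie at similar depths, or use a confocal. Keep today's animals recorded as "one HSN not seen", since dropping them could hide real damage.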